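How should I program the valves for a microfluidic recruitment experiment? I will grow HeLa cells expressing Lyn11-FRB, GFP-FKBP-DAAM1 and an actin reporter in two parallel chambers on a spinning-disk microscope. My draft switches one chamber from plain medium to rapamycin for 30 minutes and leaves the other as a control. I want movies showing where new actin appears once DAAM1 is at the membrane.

You need an extra inlet for latrunculin A. With actin intact, that fusion hardly relocates in HeLa cells even after an hour of rapamycin, so your draft could make DAAM1 look inactive simply because it hasn't arrived.

After a baseline in plain medium, perfuse 1 µM rapamycin plus 500 nM latrunculin A. Taking the network apart lets DAAM1 reach the anchor. Look for a distinct green rim, and don't worry about leftover cytoplasmic signal.

I would trigger the next valve by hand, once that rim is present and actin has condensed into small foci. Allow roughly 15–20 minutes, and keep the frames close together, because in rapamycin the foci disappear after about five minutes. Switch to 1 µM rapamycin without latrunculin and keep the camera running through the exchange. Expect actin to build at the membrane and decline in the center.

Your second chamber should show ordinary recovery, in which the cytoplasmic network returns. Program it for the same latrunculin pulse and washout, with rapamycin left out of both reservoirs.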